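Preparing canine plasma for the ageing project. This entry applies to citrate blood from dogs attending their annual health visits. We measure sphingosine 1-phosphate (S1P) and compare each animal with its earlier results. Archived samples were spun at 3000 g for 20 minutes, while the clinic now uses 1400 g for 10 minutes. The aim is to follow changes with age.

1. Count platelets after both spins, because clearance varies unpredictably between labs.
2. If many remain, re-spin separated plasma at 15,000 g for 10 minutes before freezing, since platelets carry S1P.
3. Only with clearance confirmed, anticipate slightly lower clinic readings. Long, hard spins can raise S1P in human citrate plasma, possibly by squeezing red cells.
4. Verify this in dogs, because even human findings are mixed. Split fresh draws between protocols and multiply archived values by exp(mean(ln(clinic/old protocol))), so that processing is not mistaken for ageing.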